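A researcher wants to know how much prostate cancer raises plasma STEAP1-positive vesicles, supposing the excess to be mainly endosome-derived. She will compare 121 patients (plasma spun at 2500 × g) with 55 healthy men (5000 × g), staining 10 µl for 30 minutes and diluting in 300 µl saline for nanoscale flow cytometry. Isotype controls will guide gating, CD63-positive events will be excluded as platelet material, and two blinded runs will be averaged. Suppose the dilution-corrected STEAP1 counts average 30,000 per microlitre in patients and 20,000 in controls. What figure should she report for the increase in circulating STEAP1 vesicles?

She should not report a figure for the increase from this design. The counts differ by 50%, or 10,000 per microlitre, but that describes only CD63-negative events in differently prepared plasma.

Excluding platelet material would be harmless if it removed only irrelevant events. However, CD63 is also a standard marker of endosome-derived vesicles, the very population she expects to be raised. If her supposition is right, the gate removes more real signal from patients than from controls and understates the excess.

The spins probably push the other way. Plasma spun at 2500 × g retains more large vesicles and debris than plasma spun at 5000 × g, so patients could have higher counts even if cancer had no effect. Neither bias has a known size, so they cannot be assumed to cancel, and isotypes, blinding and averaging correct neither.

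She should process both groups identically, identify platelet material with CD41 or CD61, and compare total STEAP1-positive counts, reporting the CD63-positive subset as well.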